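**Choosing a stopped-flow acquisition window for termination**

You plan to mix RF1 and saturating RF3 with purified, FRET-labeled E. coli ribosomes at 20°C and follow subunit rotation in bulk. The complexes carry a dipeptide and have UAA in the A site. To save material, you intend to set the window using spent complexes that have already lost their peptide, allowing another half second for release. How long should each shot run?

**Likely problem.** A window chosen this way will close while the fresh sample's trace still looks almost flat. These ribosomes take about 30 s to rotate after they first bind RF1, even with RF3 saturating. Spent complexes bind RF1 again without that extra delay. Peptide release, at about 0.5 s, does not make up the difference.

**Remedy.**

1. Load complexes that still carry peptidyl-tRNA for every shot.
2. Use excess RF1, concentrated enough that binding takes a negligible part of the trace. Mixing then marks the first binding.
3. Collect for several minutes, attenuating the lamp so that the dyes last.
4. Thermostat both the syringes and the cell. The extra delay falls to about a second at 30°C, so slight warming matters.
5. Fit the slow rotation phase, and keep any spent-complex traces out of that fit.

Adding more RF3 will not remove the wait, and a slow trace alone is no reason to discard the preparation. Set a window of at least three minutes and take the rotation time from fresh complexes.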